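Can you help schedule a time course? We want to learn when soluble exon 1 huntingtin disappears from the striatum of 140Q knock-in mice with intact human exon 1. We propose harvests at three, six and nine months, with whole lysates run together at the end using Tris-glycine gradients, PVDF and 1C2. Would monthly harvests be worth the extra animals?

You're timing a disappearance without first establishing that you can see the starting material. A signal ends when it crosses the detection limit, so poor sensitivity makes the loss seem early, however often you sample.

Here it could seem complete by the first harvest. The short fragment can escape 1C2 even with so long a repeat, and it can be lost on PVDF.

This doesn't happen in everyone's hands, so schedule a pilot at two to three months, comparing your method with nitrocellulose and mEM48 at an initial 1:50. Transfer the stacking region, where mEM48 should reveal aggregates as soluble signal declines. Run wild type and a repeat-matched exon 1 control, since the band lies near 50 kDa on your gels but can reach 100 kDa on Tris-acetate. Once young mice give a clear, specific band, blot each harvest promptly and add ages around the decline.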